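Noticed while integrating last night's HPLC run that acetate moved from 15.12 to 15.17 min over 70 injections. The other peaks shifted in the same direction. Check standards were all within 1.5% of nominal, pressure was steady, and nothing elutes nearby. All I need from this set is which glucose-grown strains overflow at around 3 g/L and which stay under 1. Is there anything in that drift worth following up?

No, there's nothing there to follow up. A shift of 0.05 min is about 0.3% over 70 injections, which is ordinary for an overnight run. Peaks moving together like that usually reflect a slight change in column temperature, eluent or flow.

Your check standards show that quantification held, and an error of 1.5% has no bearing on telling 3 g/L from under 1. As long as the integration window caught acetate throughout, go ahead and sort your strains.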